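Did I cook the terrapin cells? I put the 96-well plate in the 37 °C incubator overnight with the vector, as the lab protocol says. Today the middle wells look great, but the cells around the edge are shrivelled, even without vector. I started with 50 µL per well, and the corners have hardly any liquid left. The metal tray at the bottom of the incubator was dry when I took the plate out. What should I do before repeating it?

It looks as though you dried them out. Heat would have harmed the middle wells too, whereas shrivelled edge cells and nearly empty corners mean evaporation. That metal tray should hold water to humidify the incubator, and 50 µL leaves little margin when it runs dry.

Before repeating:

1. Clean the tray, fill it with sterile distilled water and let the humidity recover overnight. Tell the other users, since their plates may be affected too.
2. Use only the inner 60 wells, and fill the outer ones with 200 µL of sterile PBS or water.
3. Increase the volume to 100 µL per well, keeping the vector and any polybrene at the same concentration if stock allows.
4. Put the plate towards the back, away from the door, and return it to the cells' usual temperature on schedule.

To confirm the fix without spending vector, leave a plate of medium in overnight and compare corner and centre volumes with a pipette. If the corners still lose much, check the door seal and use a loosely lidded box lined with damp sterile tissue.

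Give today's healthy middle wells fresh medium and keep them for a first look at transduction, but take your numbers from the repeat, as they probably lost some water too. Nothing here suggests you need to change the 37 °C step.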